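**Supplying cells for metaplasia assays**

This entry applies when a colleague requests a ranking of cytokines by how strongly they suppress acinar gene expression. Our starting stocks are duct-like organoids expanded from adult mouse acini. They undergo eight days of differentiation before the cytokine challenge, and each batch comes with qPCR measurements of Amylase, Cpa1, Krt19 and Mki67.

Krt19 and Mki67 can fall while enzyme expression stays weak, leaving cytokines little to suppress.

1. Add 10 µM dexamethasone and 0.2 µM picropodophyllin to EGF-free differentiation base on days 0 and 2, because both initiate acinar recovery.
2. Change completely to base without them on days 4 and 6, because prolonged dosing dampens the later enzyme surge.
3. Approve batches on day 8 by Amylase and Cpa1, which track maturation. Include base-only and continuously dosed controls, since recovery is partial and the benefit needs confirming for each isolation.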